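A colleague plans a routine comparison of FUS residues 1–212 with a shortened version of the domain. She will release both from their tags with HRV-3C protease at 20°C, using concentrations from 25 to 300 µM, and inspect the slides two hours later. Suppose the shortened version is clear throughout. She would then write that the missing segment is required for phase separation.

Purified FUS prion-like domain can stay clear for about 10 hours after tag removal, with droplets arriving at around 12 hours. Clear slides at two hours would therefore not show that the segment is required, or even that those samples are below threshold. She should replace the slides with chambers sealed immediately after protease addition, which limits evaporation during the longer wait. She should then image both constructs at 12 hours and base her conclusion on those apparent thresholds, giving the incubation time with each.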